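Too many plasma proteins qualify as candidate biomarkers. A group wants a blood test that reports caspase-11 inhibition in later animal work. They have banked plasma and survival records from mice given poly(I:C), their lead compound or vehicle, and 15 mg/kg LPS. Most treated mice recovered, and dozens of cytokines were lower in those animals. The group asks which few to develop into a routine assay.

The samples may reflect reduced TLR4 signaling. Moderate LPS challenges can remain TLR4-dependent after poly(I:C), so choosing the cytokines that best track survival could produce a test for TLR4 blockade. Good survival among Casp11−/− controls would not exclude this.

1. Check whether primed Tlr4−/− mice withstand the existing challenge, continuing past the second day. If they do, the banked survival records cannot validate a caspase-11 marker.
2. Find the minimum LPS dose at which those mice consistently reach humane endpoints. Explore around 25 mg/kg with your own lot, as support for that number is narrow. Dilute in PBS, because the insulin in Opti-MEM promotes a hypoglycemic shock that requires TLR4.
3. Verify that Casp11−/− mice still outperform wild types. Expect to lose about three in four, and hold the dose anyway. If the advantage vanishes, stop using survival to select markers.
4. Collect fresh plasma under these conditions. Favor markers that change with caspase-11 deletion and with protective treatment in Tlr4−/− mice, then confirm the compound's target biochemically.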